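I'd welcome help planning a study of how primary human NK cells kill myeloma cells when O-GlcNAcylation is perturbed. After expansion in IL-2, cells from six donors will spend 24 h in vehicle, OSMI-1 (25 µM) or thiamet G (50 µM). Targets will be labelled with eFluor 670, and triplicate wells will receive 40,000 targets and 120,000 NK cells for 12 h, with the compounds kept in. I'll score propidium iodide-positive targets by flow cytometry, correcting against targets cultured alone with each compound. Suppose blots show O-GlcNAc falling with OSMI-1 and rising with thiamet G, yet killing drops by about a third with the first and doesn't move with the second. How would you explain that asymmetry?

Each well holds three effectors per target. At a rough one to three kills per active NK cell over 12 h, a third of the effectors could account for all 40,000 targets, so the assay could saturate and hide a gain with thiamet G. Capacity is not the same as actual killing, however, because contacts often fail and myeloma lines vary in susceptibility. A ceiling matters mainly if vehicle killing has plateaued, typically at roughly 80–90%. At intermediate values, there is room to see an increase.

Effector death could also contribute, since OSMI-1 can be toxic at tens of micromolar and exposure totals 36 h. If killing fell from an illustrative 60% to 40%, a simple exponential model would require about 45% fewer effectors to explain it by numbers alone. Plating 120,000 viable cells after pretreatment removes the first 24 h of losses, leaving nearly half to die early in co-culture. A loss of roughly 10–20% is more plausible and would explain only part of the drop. Counting live eFluor 670-negative cells in the same wells would check this.

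The targets also receive the compounds. The target-only wells correct for direct toxicity, though not for altered susceptibility to NK attack. Their exposure is only a third as long and starts as killing begins, so the pretreated effectors are the likelier source of the change.

The best explanation is that O-GlcNAcylation is needed for full cytotoxicity but is already sufficient in IL-2-expanded NK cells. Lowering it makes some part of signalling or granule function limiting, whereas raising it adds nothing because other steps, such as target recognition, set the rate. Opposite shifts on a bulk blot need not produce opposite functional effects. Provided vehicle killing is below its plateau, the asymmetry fits this permissive role, and a 1:1 arm would confirm that thiamet G has no hidden benefit.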